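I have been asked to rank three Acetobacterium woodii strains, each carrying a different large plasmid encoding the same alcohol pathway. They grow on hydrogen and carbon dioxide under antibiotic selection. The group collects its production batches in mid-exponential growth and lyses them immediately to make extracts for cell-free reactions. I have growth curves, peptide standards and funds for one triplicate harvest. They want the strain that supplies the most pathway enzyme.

My first question is whether anything important happens after the usual sampling point. It can when cultures go on making product into stationary phase. Strains that look alike early may then separate, and plasmid expression may fade even under selection. For such a process I would put my only harvest at the beginning of the plateau.

These production cells are lysed in mid-exponential growth, though. They never reach a plateau, so whatever they would express there has no bearing on the extract. The ordinary mid-exponential harvest measures exactly the material the group uses, and I will go ahead with it.

I will grow three cultures per strain with matching antibiotic and pH conditions, using each growth curve to hit the production harvest point. I will chill the samples, spin them at 4,000 × g for 10 minutes at 4 °C, and keep the pellets at −80 °C. Then I will quantify each enzyme per microgram of soluble protein and rank the totals, checking that the leader has no weak operon.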